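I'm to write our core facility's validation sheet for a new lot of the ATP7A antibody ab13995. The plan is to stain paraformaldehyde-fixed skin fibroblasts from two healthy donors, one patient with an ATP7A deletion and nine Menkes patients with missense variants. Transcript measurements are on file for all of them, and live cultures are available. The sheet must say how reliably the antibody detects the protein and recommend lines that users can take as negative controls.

To score an antibody, I need to know independently which cells contain its target. If I count every blank missense line as a true negative, I'll flatter the stain and may hand users a control full of ATP7A. With this antibody and fixation, I should expect about one in three blank missense lines to have a normal band.

The filed mRNA values won't supply the answer. Among unstained lines with normal amounts, exon skipping without detectable protein is roughly as common as a normal band.

I'll therefore blot all the unstained lines next to healthy and deleted cells. I'll load 25 µg per lane and incubate overnight at 4 °C with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000.

A blank line with a normal band goes down as a miss by staining, annotated "protein present, location unresolved". One with a reduced band is also unsuitable as a negative. Neither by itself condemns the new lot, since the mismatch already occurs with this antibody.

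My sheet will report staining and blotting separately and recommend the deletion line as the negative control.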